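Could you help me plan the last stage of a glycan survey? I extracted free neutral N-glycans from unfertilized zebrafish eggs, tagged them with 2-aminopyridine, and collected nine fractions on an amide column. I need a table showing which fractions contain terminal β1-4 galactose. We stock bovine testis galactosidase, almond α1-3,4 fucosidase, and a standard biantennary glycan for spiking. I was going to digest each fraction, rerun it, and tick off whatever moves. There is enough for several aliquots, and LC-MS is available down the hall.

Make one change above all: do not let an unmoved peak count as a negative. In these eggs, the galactose of Lewis x may itself carry a terminal β1-4 galactose. That Galβ1-4Gal ending survives the bovine enzyme and prevents α1-3,4 fucosidase from acting. Both of your enzymes could leave a positive fraction untouched while your spike digests perfectly.

First, weigh every peak by LC-MS. With your label, [M+H]+ = 162.053 × Hex + 203.079 × HexNAc + 146.058 × dHex + 97.076.

Second, count hexoses. Free egg glycans often have a single core GlcNAc, so Hex5HexNAc3dHex2, near m/z 1808.7, fits two Lewis x antennae. Ions near 1970.7 and 2132.8 suggest one and two caps. Treat these as leads, because additional mannose or other branching can mimic them.

Third, obtain a β1-4-specific galactosidase, as a bovine enzyme shift could also mean β1-3. Try it on an authentic Galβ1-4Gal glycan before believing any negative. The pneumococcal enzyme is a candidate whose activity on the cap needs checking. Pair each digest with an inactive-enzyme aliquot.

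Fourth, expose the resistant peaks to fucosidase and afterward to galactosidase. Dropping 146 Da and then 162 Da points to an uncapped, fucosylated antenna.

Fifth, take whatever remains, including partly trimmed products, to MS/MS and look for a Hex2HexNAc1dHex1 antenna fragment. It supports a cap but leaves the linkage open. If an enzyme passed your validation, use it first, follow with fucosidase, and finish with galactosidase, measuring the mass each time. If none passed, turn to authentic standards or methylation analysis and NMR.

Finally, allow three entries in the table. "Present" needs linkage-specific digestion or independent structural proof. "Absent" needs every peak in the fraction excluded by composition, structure, or digests validated on both capped and fucosylated antennae. All other fractions are "resistant, unresolved."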